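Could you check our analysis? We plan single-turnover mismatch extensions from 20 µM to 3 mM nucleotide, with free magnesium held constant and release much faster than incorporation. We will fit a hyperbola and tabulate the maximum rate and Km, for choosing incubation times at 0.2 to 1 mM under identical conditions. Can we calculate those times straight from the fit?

Most people would worry about nucleotide tying up magnesium, but you are holding the free ion constant.

You are also imposing a simple curve, whose parameters will bend to cover any missing process. Models of arm reaching with constant noise can match average learning while probably misallocating the noise between planning and execution. Likewise, an extension midpoint can far exceed the net Kd, possibly because a second nucleotide stimulates incorporation.

That misleads only when the midpoint is read as an affinity. You want a Km and rates inside the measured range, which a well-fitting curve supplies whatever the mechanism. Go ahead and calculate k = kmax[N]/(Km + [N]) at each nucleotide concentration, then allow 3/k for about 95% completion.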